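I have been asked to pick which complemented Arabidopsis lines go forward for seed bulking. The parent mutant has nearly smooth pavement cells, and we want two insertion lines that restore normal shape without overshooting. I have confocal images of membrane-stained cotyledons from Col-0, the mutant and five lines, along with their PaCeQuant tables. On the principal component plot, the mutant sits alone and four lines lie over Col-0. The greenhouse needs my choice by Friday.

My choice depends on whether an overshooting line would look any different in these tables. PaCeQuant measures only what it segments, and it can lose large, highly lobed cells. An overlobed line could therefore be represented by its most ordinary cells and pass as a perfect rescue. The smooth parent shows only that I can detect reduced lobing. Running more images would repeat the bias, and a fixed correction will not work for an error that varies with shape.

First I will lay the detected outlines over the raw images, tally missed or split cells in each genotype, and note their shapes.

The essential job is getting a sample that the software had no part in choosing. With filenames coded, I will draw a diagonal across each field and outline every complete, in-focus cell touching it in ImageJ. I will aim for 60 to 100 cells from at least seven plants per genotype, in each of two or three replicates. For each cell I need area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Both ratios generally fall as lobing increases.

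Next I will compare the two methods within each genotype, watching the large-area and low-circularity tails. My diagonal favors big cells too, so I must also compare detected with missed cells among my own tracings. Discrepancies on shared cells would point to outlining differences.

Then I will estimate each line's difference from Col-0 both ways, with plants as replicates. If detection depends on shape or the estimates conflict, the tracings decide. Automated lobe counts, widths and the plot will be labeled as covering detected cells only.

I will call a line restored only if its traced confidence interval excludes a meaningful difference, which we should define beforehand. Evidence for this bias is limited, and all four candidates may be fine. If nearly every cell is correctly outlined and the methods agree across shapes, I can choose from the existing tables.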